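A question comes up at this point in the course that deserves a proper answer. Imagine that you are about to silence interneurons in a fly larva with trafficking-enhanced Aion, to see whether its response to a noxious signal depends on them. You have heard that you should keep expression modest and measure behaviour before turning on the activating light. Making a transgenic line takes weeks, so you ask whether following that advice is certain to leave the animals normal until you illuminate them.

No, it is not certain, but it is the right way to start. When the larval A08n interneurons express this opsin from 20×UAS, nociceptive behaviour is impaired before you activate it. With 5×UAS, there is still enough opsin for blue light to inhibit the behaviour. Our knowledge of the defect comes from one kind of behavioural test, with CsChrimson driving the nociceptors, in that one pair of cells. For other neurons, the baseline is something you have to measure.

Why expect less protein to help? The cause has not been pinned down. It could be current flowing in the dark, stress from the fusion protein, or accidental activation by stray light. Lower expression should ease any of them. Reaching for the strongest vector and testing only after illumination leaves you unable to tell how much of the deficit your light produced.

So here is the procedure. Put Aion-ts-mScarlet-ER into pUAST-AttB, which is a 5×UAS vector, and integrate it at attP2. Raise the larvae at 25 °C in the dark, feeding them yeast paste with 5 mM all-trans-retinal, and use dim red light whenever you handle them. Beside them, raise larvae that are the same in every respect except for the Aion transgene.

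Now comes the measurement that matters most. Give both groups your test stimulus before any activating light, and record how they respond. After that, activate with 460 nm light, taking 0.08 mW/cm² for 30 s as your starting point, and test again. Reset with 595 nm light at 7 mW/cm² and test a third time. Allow 30 s of darkness between steps, and keep the scorer blind.

You are looking for Aion larvae that match the controls on that first test, and if they fall short, your first move is to lower expression further. Spend your weeks making the 5×UAS line, and open every session with the baseline trial.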